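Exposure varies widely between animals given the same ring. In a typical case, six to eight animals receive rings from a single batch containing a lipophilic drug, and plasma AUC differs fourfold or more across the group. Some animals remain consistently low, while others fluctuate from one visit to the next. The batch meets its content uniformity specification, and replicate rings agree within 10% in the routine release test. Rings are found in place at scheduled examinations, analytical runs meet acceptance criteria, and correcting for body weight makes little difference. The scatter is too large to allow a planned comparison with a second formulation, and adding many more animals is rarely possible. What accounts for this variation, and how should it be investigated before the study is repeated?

The likeliest cause is variation in the vaginal environment. Release and uptake of a lipophilic drug depend on fluid, mucus and tissue contact, differences that a sink-condition test cannot reveal. If the drug saturates the small fluid volume, each animal's rate of removing it sets the release rate, however uniform the rings are. Consistently low animals suggest poor fit or high clearance, while fluctuating animals suggest cycle stage, inflammation or ring movement.

I would investigate in this order:

1. Assay the used rings alongside unused controls, and plot drug lost against each animal's AUC. If they track together, delivery is the problem. Similar losses point to absorption, leakage or clearance. This works only if the loss comfortably exceeds assay and content variability.

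2. Check cycle stage and vaginal health, since both alter secretions and permeability. Measure progesterone in stored plasma and review records of discharge or bleeding. If these track exposure, synchronise and screen the animals, remembering that progestin pretreatment can thin the epithelium.

3. Check fit, because a retained ring can still make poor contact. Record depth and orientation at each visit, standardise insertion, and resize if rings migrate. In macaques, consider removal and reinsertion between examinations.

4. Give the same animals an intravenous dose after washout. If correcting for individual clearance removes the scatter, the cause is systemic. If both clearance and ring output are similar, a vaginal solution dose can confirm differing absorption.

5. Review sample handling, which passing analytical runs do not cover. Isolated spikes suggest contamination from ring handling, so draw blood first, with fresh gloves and at fixed times.

Run the formulation comparison as a randomised crossover, with washout of at least five terminal half-lives and a predose sample. This removes stable differences between animals, while matching cycle stage and sampling more often reduce the remaining noise. First give the same formulation twice to estimate within-animal variability and see whether six to eight animals will suffice. If not, use a replicate crossover, or compare drug released from the rings with plasma as supporting evidence.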